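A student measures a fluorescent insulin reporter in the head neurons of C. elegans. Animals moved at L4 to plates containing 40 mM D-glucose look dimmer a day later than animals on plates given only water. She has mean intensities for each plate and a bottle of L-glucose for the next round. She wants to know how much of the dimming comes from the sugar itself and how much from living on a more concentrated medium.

Start from what each plate does to a worm. Let W be the mean signal with water. Added solute contributes an osmotic effect, o. Either mirror form of glucose can contribute a further effect, g, since both have the same chemical reactivity. D-glucose alone contributes m, through metabolism or stereospecific recognition. If these effects add, the glucose plates give:

D = W + o + g + m

L = W + o + g

Subtraction yields m, but o and g appear only as a sum. Calling L − W osmotic silently sets g to zero, although L-glucose can itself lower such a reporter. No amount of replication separates the two terms.

She therefore needs a solute that supplies o alone. Sorbitol, which is nonreducing, gives S = W + o, assuming it imposes a comparable osmotic load. It follows that:

o = S − W, g = L − S, and m = D − L.

She should run all four conditions together, with every solute at 40 mM, and put a confidence interval on each difference. If both glucoses fall clearly below sorbitol while sorbitol stays near water, the evidence favors glucose itself, even when D equals L.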